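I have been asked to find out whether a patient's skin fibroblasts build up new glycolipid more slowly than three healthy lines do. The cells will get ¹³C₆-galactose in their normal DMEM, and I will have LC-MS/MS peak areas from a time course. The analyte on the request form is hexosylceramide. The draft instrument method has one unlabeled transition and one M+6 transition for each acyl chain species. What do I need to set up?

Galactose tracer in fibroblasts makes me look twice at any method that ends at M+6. With lactosylceramide or GM3, most labeled molecules carry two heavy hexoses and turn up at M+12, so that method would overlook over two thirds of them. But this requires a lipid with room for two. The form asks for hexosylceramide, which has a single hexose. M+6 is the right channel, and the draft can stand.

First I will seed 12-well plates at 100,000 cells per well, with replicate wells for every line and harvest time. I will keep all three healthy lines, since normal fibroblasts vary in synthesis rate and one control could make the patient look unusual by accident.

The following day I will replace the medium with fresh DMEM containing its normal 25 mM glucose plus 2.5 mM ¹³C₆-galactose. I will collect wells at 8, 16, 24 and 36 hours, taking all four lines together each time. After a protein assay, I will extract lipids from a portion of each sample holding 30–50 µg of protein.

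On the instrument, each labeled precursor should sit 6.02 above its singly charged unlabeled partner, which is what the draft provides. I will integrate both peaks for each species. From those I can work out labeled amount per milligram of protein, and labeled fraction as the M+6 area divided by the sum of the unlabeled and M+6 areas.

Finally I will plot both quantities against time and see whether the patient's curve lies below the spread of the healthy lines at matched harvests. I am booking the run with the unlabeled and M+6 transitions as drafted.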